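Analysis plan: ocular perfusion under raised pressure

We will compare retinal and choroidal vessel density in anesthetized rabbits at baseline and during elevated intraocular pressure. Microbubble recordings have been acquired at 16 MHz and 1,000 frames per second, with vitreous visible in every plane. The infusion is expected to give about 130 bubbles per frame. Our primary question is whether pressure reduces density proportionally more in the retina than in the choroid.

Conventional processing would cap detections somewhat above 130 per frame, which could erase the retina and mimic pressure-induced closure. The likely reason is that choroidal echoes, clutter and noise outrank weak retinal bubbles.

Because support for this is only qualitative, we will first reconstruct each recording with and without a cap under otherwise identical settings. Continuous retinal vessels that exceed vitreous background only when uncapped will be classed as processing losses. These maps admit false localizations and will supply no endpoints.

Density will come from denoised data. We will apply phase-correlation registration, filter 800-frame blocks by singular value decomposition at the curve's first inflection, and subtract the intensity standard deviation of a representative vitreous region. Opposite flow directions will undergo separate, uncapped Gaussian localization. Optimal assignment will link detections, with 10 consecutive frames required per track.

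Acceptance requires distinct layers, credible counts and a nearly clear vitreous. A retina still missing will be recorded as not reconstructed with these settings, pending review of filtering, plane placement, sensitivity and perfusion.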